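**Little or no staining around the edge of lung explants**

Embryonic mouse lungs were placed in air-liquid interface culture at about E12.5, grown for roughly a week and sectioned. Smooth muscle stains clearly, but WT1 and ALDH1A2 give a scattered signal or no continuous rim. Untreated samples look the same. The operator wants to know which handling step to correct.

Handling may be fine. Both markers can lose their embryonic pattern in normal cultures, even on the air-facing side, so a missing rim alone is no reason to reject explants.

Restain independent controls beside uncultured E14.5 lung. If that also fails, troubleshoot the stain. If only the explants fail, record the mesothelium as not assessable and omit coverage measurements. Judge the cultures with EMCN, ACTA2, TAGLN or POSTN after confirming them in controls, and avoid relying on KDR.

Evidence is limited, and whether the mesothelial cells disappear or change is unknown.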